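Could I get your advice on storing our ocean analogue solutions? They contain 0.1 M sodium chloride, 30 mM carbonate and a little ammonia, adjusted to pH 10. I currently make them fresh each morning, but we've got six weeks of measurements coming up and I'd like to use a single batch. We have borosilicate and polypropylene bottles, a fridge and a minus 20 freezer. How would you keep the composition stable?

I'd make one batch, divide it into tightly capped polypropylene bottles holding one day's supply each, and keep them in the fridge. At pH 10, the main risks are losing ammonia and absorbing carbon dioxide, and full, unopened bottles limit both. Avoid borosilicate, which slowly releases silicon and boron into alkaline solutions.

- Prepare about 20% extra in fresh ultrapure water, and rinse the bottles beforehand with the same water.
- Dissolve the salts first. If you want to filter at 0.2 µm, do so before adding ammonia, since vacuum filtration strips it out.
- Add the ammonia, make the final pH adjustment at room temperature, and bottle immediately with minimal headspace.
- Let each day's bottle reach room temperature before opening it, since the pH reads roughly 0.2 higher when cold. Discard the leftovers.

Record the starting pH and check each bottle as you use it, treating a drift of more than about 0.1 as a reason to try another bottle or remake the batch. The carbonate buffer can hide ammonia loss, so also compare a stored portion with a fresh solution in your actual measurement after one, three and six weeks.

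If the exact ammonia concentration matters, store just the salt and carbonate solution, then add ammonia each morning and check the pH. That takes only a couple of minutes and is also the best fallback if the stored portions drift. A colorimetric ammonia kit will check the level, provided you dilute into its range.

I wouldn't use the freezer for a six week run. Freezing concentrates the salts and can precipitate carbonate, whereas at these concentrations everything stays comfortably dissolved at 4 °C.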